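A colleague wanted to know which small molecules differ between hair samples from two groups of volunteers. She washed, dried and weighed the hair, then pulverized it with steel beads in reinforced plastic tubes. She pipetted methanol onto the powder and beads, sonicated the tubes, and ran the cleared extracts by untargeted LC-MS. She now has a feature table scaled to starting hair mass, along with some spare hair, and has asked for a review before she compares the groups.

A quick comparison would count plastic contaminants as hair chemistry and could understate real metabolites. Steel beads scratch the tube during dry milling, and methanol then extracts contaminants from the damaged wall, even in reinforced tubes. Filtering against blanks can remove the extra peaks, but it cannot recover signals those compounds suppressed.

She should prepare the spare hair again with one essential change. After milling, she should tip the dry powder into a clean, tared tube, leave the beads behind, and weigh it before adding methanol. She should neither scrape nor rinse the old tube to improve recovery. Some powder will be lost, which she corrects for by dividing each intensity by the mass actually transferred.

Her blanks need the same milling and a mock transfer, and features below three times their blank intensity should be dropped. Evidence on the size of the benefit is limited, so she should also extract some blanks directly in milled tubes and compare their feature counts and total signal with those of the transfer blanks.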